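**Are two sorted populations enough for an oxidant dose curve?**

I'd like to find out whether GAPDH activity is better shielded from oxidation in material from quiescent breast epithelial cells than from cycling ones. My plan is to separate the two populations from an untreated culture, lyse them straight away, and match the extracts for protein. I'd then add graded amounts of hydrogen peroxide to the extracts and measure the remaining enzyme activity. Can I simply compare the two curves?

**Best answer:** Yes. Grouping cells before treatment causes trouble when living epithelial cells are stressed for hours or days, because many of the cycling ones become quiescent and the group stops matching its name. Your peroxide goes into lysates. An extract cannot enter quiescence, so each tube represents the state its cells were in when you broke them open. Express activity as a percentage of each extract's untreated value, fit the two dose curves, and compare the peroxide concentrations that halve activity across your independent preparations.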